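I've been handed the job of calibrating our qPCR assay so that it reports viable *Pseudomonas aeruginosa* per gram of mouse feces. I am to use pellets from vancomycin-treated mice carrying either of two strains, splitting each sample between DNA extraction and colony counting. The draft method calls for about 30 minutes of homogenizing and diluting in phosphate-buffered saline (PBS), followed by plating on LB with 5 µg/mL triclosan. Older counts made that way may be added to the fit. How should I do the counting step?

Any bias in my counts will pass into every qPCR estimate, so the agar is the first thing to settle. This species resists triclosan, yet cultures handled in PBS for half an hour form fewer colonies on LB-triclosan than they do without the drug. The loss varies by strain. Evidence in feces is limited, but the undercount there can apparently range from undetectable to more than tenfold. I might then conclude wrongly that one strain leaves more DNA from dead cells.

I need Vogel–Bonner minimal (VBM) agar without triclosan, which works for feces from mice given vancomycin. Swapping PBS for LB is established only for pure cultures, and with the mechanism unknown, I can't trust a different buffer either.

1. I will weigh 10–100 mg of each sample, homogenize it in 1 mL PBS and reserve a measured portion for DNA.
2. I will spin the rest at 1,100 × g for 30 seconds.
3. I will dilute the supernatant in tenfold steps in PBS and spread the series on VBM.
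4. I will treat pellets from uninoculated mice on vancomycin identically, since I can't assume that VBM suppresses our animals' flora. If colonies appear, I must resolve that background before using the counts.
5. I will calculate colony-forming units per gram as colonies × dilution factor × homogenate volume ÷ (plated volume × fecal mass).
6. I will fit the qPCR threshold cycle against the logarithm of the VBM count, with both based on the same mass of feces.

The older counts need their own check. I will spike feces with each strain, process portions in PBS and in LB, and plate full dilution series on both triclosan agar and VBM, in three independent runs. If the counts match and fall tenfold per dilution, the old protocol stands. If the triclosan counts drop, I will leave the older data out and calibrate on VBM alone.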